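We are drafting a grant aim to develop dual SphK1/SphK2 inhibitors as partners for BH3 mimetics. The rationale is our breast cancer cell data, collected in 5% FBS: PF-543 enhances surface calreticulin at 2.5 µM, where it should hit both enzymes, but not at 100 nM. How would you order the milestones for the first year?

Make the first milestone a test of whether you need dual inhibition at all. Serum delivers the kinases' product, sphingosine-1-phosphate, and may hide a response to SphK1 inhibition alone. Rinse the cells and repeat the titration in 5% delipidated FBS beside ordinary FBS, using submaximal mimetics. In each, divide the signal with mimetics plus PF-543 by that with mimetics alone. If 100 nM now enhances it, an SphK1 inhibitor may suffice under those conditions. Evidence is slim, so schedule sphingosine-1-phosphate add-back and genetic confirmation before chemistry, and assess efficacy in vivo separately.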